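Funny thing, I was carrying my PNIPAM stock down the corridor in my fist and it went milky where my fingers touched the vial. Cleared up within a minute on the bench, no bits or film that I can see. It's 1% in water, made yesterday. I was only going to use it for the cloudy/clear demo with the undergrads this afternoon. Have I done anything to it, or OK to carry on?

You're fine to carry on, as you've just done the demo early. PNIPAM comes out of solution above about 32 °C, and your fingers warmed the liquid by the glass past that point. It redissolves on cooling, and you can repeat the cycle many times without harm.

For this afternoon, have a beaker of water at 40 to 45 °C and another of cold water ready, since some students' hands will be too cool to trigger it. A millilitre or two in a small, capped glass vial switches quickly, and printed text held behind it makes the change easy to see.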